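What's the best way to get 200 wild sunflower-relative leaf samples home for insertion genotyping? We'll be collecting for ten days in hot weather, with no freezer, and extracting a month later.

Dry them in silica gel, which keeps DNA fit for PCR for months without refrigeration.

1. Put 2 to 4 square centimetres of young, healthy, surface-dry leaf in a labelled coffee filter, taking a spare piece and cleaning tools between plants.
2. Seal it immediately in a zip bag with 20 to 30 g of silica, including indicator beads. Pack about 7 kg to allow replacements.
3. Keep bags in airtight boxes, shaded and out of parked cars. Replace spent silica each evening, aiming for brittle leaves within a day or two.
4. Store them dry and dark, then extract 10 to 20 mg using CTAB with PVP, since sunflower relatives are rich in phenolics.

FTA cards suit tight luggage limits but yield less DNA. Check collecting and import permits before leaving.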